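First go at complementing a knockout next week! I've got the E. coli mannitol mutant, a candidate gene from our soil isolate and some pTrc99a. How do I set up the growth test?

Compare growth on M9 agar with 0.2% mannitol as the sole carbon source, using three strains: the mutant carrying your gene, the mutant with empty pTrc99a, and the parent with empty vector.

1. Clone the gene with a ribosome binding site, or put its start codon at the NcoI site, and sequence it. Select transformants on LB with 100 µg/mL ampicillin and 0.2% glucose.
2. Pour M9 mannitol and M9 glucose plates with ampicillin and 0, 10 or 100 µM IPTG. The promoter leaks, and strong induction can be toxic. Include any supplements the strain needs, often thiamine.
3. Grow three colonies of each strain overnight, wash twice in M9 salts to remove nutrients, and adjust to OD600 0.1.
4. Spot 5 µL of tenfold dilutions, incubate at 30 and 37 °C, since soil proteins may prefer the cooler temperature, and check daily for four days.

Complementation means your gene restores growth on mannitol while the empty vector doesn't. All three strains should grow on glucose. If the mutant with empty vector struggles there, compare it with the plasmid-free mutant without ampicillin, since a vector that harms the host can make an insert look like a rescue.

If nothing rescues, try the deleted E. coli gene in the same vector as a positive control, and check that your candidate could replace the missing step. MacConkey base with 1% mannitol gives a handy second readout, with fermenters turning red, while liquid curves are better for measuring partial rescue.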